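"Stop aiming" trials are meant to isolate unconscious learning in people reaching with distorted visual feedback. From my reading, some deliberate aiming probably survives the instruction, so unconscious learning can seem to improve when it hasn't.

Software set to remove natural vowel variation from a speaker's headphones also leaves much behind, probably through processing errors. Continued corrections then seem not to need hearing. In each case, asking for zero doesn't produce it.

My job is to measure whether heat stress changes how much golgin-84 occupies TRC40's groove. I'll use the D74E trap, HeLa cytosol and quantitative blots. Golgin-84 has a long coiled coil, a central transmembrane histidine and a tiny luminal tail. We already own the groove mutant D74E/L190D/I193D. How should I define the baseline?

Any baseline made by disabling something may contain the very signal I want. Our mutant would be my instruction to stop, and subtracting its signal could erase real occupancy.

Here the remainder depends on the client, so I can't calibrate it using another protein. The aspartates remove ordinary clients but retain golgins with a central histidine, perhaps through charge. Golgin-84 is one of these, and it does drop with the opposite-charge mutant, D74E/L190K/I193K.

I'll run both mutants beside D74E and empty vector at each temperature, without detergent or crosslinker. I'll subtract vector background, normalise to bait, and provisionally take the signal lost with lysines as groove binding, checking that this loss holds after heating.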